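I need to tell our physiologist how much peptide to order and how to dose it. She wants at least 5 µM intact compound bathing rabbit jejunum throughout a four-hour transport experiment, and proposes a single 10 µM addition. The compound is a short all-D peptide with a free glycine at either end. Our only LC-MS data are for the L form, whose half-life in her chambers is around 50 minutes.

The schedule should start from a D half-life of about 100 minutes, just double the L value. Terminal glycines are achiral and can still be cut off beside D-residues, so I cannot assume one addition will hold.

Concentration follows 10 µM × 2^(−t/100), with t in minutes. It reaches her floor at 100 minutes and about 2 µM by the end. I will provisionally plan top-ups of about 5 µM at 90 and 180 minutes, doubling the peptide needed. Since the half-life could reasonably be 50 to 200 minutes, I will order for the fast case, with top-ups every 50 minutes and roughly triple her original amount.

This factor has limited support and results across labs are inconsistent. Before fixing the schedule, I will sample one chamber repeatedly over 200 minutes and calculate −0.693/slope from log concentration against time, using natural logs. I will follow products trimmed at either or both ends, as the dominant one may differ from the L form's. Top-ups will let fragments accumulate, so she should also test them together with the parent for interference.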